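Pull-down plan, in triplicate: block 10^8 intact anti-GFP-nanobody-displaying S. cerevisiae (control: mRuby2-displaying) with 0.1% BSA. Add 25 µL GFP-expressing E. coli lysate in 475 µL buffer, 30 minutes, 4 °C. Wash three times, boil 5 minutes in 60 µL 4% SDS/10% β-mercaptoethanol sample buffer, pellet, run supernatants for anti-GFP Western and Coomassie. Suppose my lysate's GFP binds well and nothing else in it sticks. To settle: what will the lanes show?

I'll start with what goes into the hot sample buffer, because my affinity matrix here is a pellet of whole cells. At roughly 5 pg of protein per cell, 10^8 yeast contain about 500 µg. If each displays roughly 10^4 to 10^5 working nanobodies, they can capture about 2 to 17 pmol of GFP, or 0.05 to 0.5 µg. That is plenty for a Western, but only a faint to modest Coomassie band.

Would the cell wall keep the yeast proteins inside? Boiling in SDS extracts yeast incompletely without alkali or bead beating, but 4% SDS and 10% β-mercaptoethanol will dissolve membranes, loosen the wall and release a good deal. For a clean lane, I would need less than about 0.1% of the cellular protein to escape. Even 5% gives 25 µg, some fifty times my upper estimate for GFP. Washing cannot help, since this protein emerges afterwards. Reduction will also release the displayed fusions if they are anchored through Aga2p.

I also wonder whether the control could light up on the Western. However, mRuby2 is only distantly related to GFP, and ordinary anti-GFP antibodies should not recognise it, so I would not expect that to matter.

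I therefore expect the Western to show GFP at about 27 kDa in the nanobody lanes and little or none in the controls. The Coomassie will show a crowded, nearly identical ladder of yeast proteins in both, with GFP probably obscured, even though nothing else from the lysate stuck. To confirm the source, I would boil yeast that never saw lysate. For a cleaner eluate, I would try brief elution in glycine at about pH 2.5 without detergent or reductant, pellet the cells, and neutralise the supernatant before adding sample buffer, checking recovery by Western.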